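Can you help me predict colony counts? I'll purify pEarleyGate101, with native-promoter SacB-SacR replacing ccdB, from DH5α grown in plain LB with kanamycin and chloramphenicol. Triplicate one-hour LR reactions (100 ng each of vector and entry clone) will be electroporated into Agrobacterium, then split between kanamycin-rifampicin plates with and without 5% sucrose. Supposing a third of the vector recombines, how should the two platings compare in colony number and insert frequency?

I'll start with what can grow. Recombined and unrecombined vector both confer kanamycin resistance, while an ordinary pUC-based entry clone cannot replicate in Agrobacterium. Splitting each electroporation cancels differences in overall efficiency, and 5% sucrose should cost cells without sacB little.

Could sacB have broken during growth in DH5α? Such mutants arise, but without sucrose they have little advantage. Chloramphenicol selects against losing the whole cassette, though not against small lesions. For empty clones to make up a tenth of the sucrose survivors, about 5% of the vector would need to be defective. My rough expectation is well below 1%.

I also wonder whether a third of the molecules means a third of the transformants, since splitting doesn't cancel biased uptake. Both plasmids share a large backbone, so an ordinary insert should make little difference. Cells taking up both would lower the sucrose count, but should be a minority.

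I therefore expect about a third as many colonies with sucrose, nearly all carrying the insert, against about one in three carrying it without sucrose. For example, 300 colonies without sucrose would correspond to roughly 100 with it, with about 100 recombinants on each plate.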